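An unshifted prion band looks like failed digestion, since disease-associated protein normally shrinks under protease treatment. On steel, however, it can persist at full size, possibly shielded by the surface. Dismissing it overlooks real contamination.

A low score in the pocket-finding program FTMap similarly looks like a poor drug site. But its cutoff comes from soluble proteins, and real receptor pockets often fall below it, probably because probes are divided among sites.

In each, a standard set by familiar positives filters out unfamiliar ones.

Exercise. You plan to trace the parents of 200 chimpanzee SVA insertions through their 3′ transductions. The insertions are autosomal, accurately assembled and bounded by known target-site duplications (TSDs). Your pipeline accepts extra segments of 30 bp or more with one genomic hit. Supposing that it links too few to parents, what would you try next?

Solution. Reopen the rejects. The length floor corresponds to the score cutoff, and uniqueness to the obligatory shift, so a poor yield need not mean that transductions are rare.

Human SVA transductions can be just 9 bp, frequently the parent's TSD, and longer ones can recur in sibling insertions. Suspect this in chimpanzees too. Align insertions with short extras to likely parents, seeking a match that starts directly after the parent's tail. Real links should outnumber matches to unrelated flanks. For multiple hits, discard those with a trailing poly(A) or enclosed with an SVA by one TSD pair, then look upstream of the remaining locus for the parent.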